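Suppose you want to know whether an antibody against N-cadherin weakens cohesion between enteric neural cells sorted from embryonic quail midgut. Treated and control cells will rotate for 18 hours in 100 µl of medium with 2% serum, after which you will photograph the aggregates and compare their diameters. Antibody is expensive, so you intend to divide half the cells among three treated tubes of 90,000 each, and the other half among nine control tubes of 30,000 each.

Load every tube with 30,000 cells, which gives 0.3 million cells/ml. Under these conditions, diameter is roughly constant between 0.17 and 0.5 million cells/ml, whereas 0.67–1.0 million produces smaller and far more numerous aggregates. Treated tubes at 0.9 million would therefore suggest weakened cohesion even if the antibody did nothing.

Count the pooled suspension, dispense equal portions, and bring each to 100 µl, including the antibody or its control. Rotate all tubes at one speed and stop them after the same interval. Using a single pool also matches composition, which matters because NCAM-high cells form larger aggregates than NCAM-low cells.

Is this certain to work? For removing starting density as a source of difference, yes. The cause of the density effect is unsettled: many early clusters may compete for cells, or crowding may exhaust the medium. Equal, low loading works in either case, and at this density modest counting errors barely affect diameter. It does not replace the usual antibody controls. Run treated and control tubes alike at 30,000 cells each.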